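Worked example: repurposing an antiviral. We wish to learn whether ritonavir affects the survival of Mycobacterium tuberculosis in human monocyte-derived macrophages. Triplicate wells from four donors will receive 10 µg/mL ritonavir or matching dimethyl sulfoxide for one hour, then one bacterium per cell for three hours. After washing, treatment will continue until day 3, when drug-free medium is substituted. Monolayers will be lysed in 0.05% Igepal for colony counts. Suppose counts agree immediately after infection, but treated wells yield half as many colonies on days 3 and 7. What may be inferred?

Because ritonavir is present before infection, reduced uptake could explain lower counts later. It would need to halve the starting load, however, and the matching initial counts exclude that. Drug carried onto the agar is also an unlikely explanation, since lysates are diluted, the initial samples show no deficit, and the difference persists four days after withdrawal.

Loss of macrophages deserves more thought, because detached cells take their bacteria with them. Ritonavir at 10 µg/mL is about 14 µM, near peak plasma concentrations at full dosage, and much of it will be protein-bound if the medium contains serum. Toxicity would have to remove roughly half the infected cells to explain the result. That is unlikely in nondividing macrophages over three days and should be visible, although a parallel cell count would confirm it.

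The reasonable inference is that ritonavir reduces the viable intracellular burden about twofold, acting after uptake and within the first three days. The unchanged ratio on day 7 means that net growth after withdrawal is similar in both groups, with neither catch-up nor continuing inhibition. These counts do not distinguish increased killing from the loss of one doubling, or an effect on the macrophage from a direct effect on the bacterium.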